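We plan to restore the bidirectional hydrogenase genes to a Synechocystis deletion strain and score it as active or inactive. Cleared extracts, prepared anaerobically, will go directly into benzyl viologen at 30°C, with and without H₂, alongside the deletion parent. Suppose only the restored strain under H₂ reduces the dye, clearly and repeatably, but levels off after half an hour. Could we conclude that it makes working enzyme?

You are testing a crude sample, and material that accompanies a target can obscure it. Alcohol-marker analysis shows this, since an extraction that suits clean standards brings interfering substances out of newborn stool. In cyanobacterial supernatant, small inhibitors or residual oxygen probably help explain why hydrogenase rates read low and traces end early.

For that to mislead you, though, your conclusion would have to rest on the size of the signal, its duration or its absence. Yours rests on its presence. Suppression may well be occurring, but it cannot create dye reduction that requires both hydrogen and the restored genes.

So yes, that result would show working enzyme. Anoxic desalting followed by 2.5 mM reduced glutathione is useful for sustained rates, but would not change this answer. Assay the supernatants directly with your planned controls, and score that outcome as active.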